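Five minutes at 95°C in detergent sounds like the end of any protein reaction. Yet SpyCatcher and SpyTag, partners that lock together permanently, can apparently keep coupling afterwards, possibly because SpyCatcher refolds. Store the boiled sample before running your gel, and you may credit the reaction with product made in storage.

Crystallographers meet something similar. They separate a protein's single molecules from its pairs and put each fraction in the fridge. With some proteins, the fractions slowly become mixtures again and can stop crystallising. The chemistry differs, but in both cases the experimenter has stopped work and the sample hasn't.

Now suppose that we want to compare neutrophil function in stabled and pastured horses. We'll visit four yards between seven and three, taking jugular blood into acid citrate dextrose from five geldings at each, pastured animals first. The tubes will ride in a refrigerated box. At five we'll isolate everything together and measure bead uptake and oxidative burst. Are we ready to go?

Look at the ages of those samples when we finally use them. Some have had two hours to change and others ten. Healthy neutrophils are our freshly separated fraction, and apoptotic ones are the product that builds up unseen. I would expect more dying cells from the pastured horses simply because we bled them first, and we might blame the grass.

I say "expect" because the firm guidance concerns cattle. There, refrigeration fails to preserve neutrophils through a working day, in this anticoagulant or in EDTA, and about a third or more are apoptotic by twelve hours. Horses may run on a different clock. So send each yard's blood ahead, start isolation within three hours of its first bleed, and balance delays between the groups. Before the study, process paired horse tubes immediately and at the longest planned delay. Compare both functions, and count cells negative for annexin V and propidium iodide. Agreement would justify the schedule, while a decline means shortening it.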